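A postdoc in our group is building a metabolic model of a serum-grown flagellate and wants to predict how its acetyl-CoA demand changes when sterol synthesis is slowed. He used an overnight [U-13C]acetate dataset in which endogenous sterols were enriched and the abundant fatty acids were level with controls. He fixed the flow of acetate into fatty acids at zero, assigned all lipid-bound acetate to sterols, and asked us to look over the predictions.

Every prediction rests on that zero, and the data do not support it. Enrichment is tracer carbon divided by pool carbon. A fatty acid pool several times larger than the sterol pool, much of it scavenged, could take equal acetate and still look like natural background. The model could be missing about half of the acetate retained in these lipids.

He should first replace zero with a range. Its upper limit is the smallest detectable excess fraction multiplied by pool carbon, divided by two carbons per acetate, labelling time and cell number. The insignificant measured excess cannot supply a rate.

If predictions vary across that range, he should feed [1-14C]acetate in the same medium, transesterify the extracted lipids, and count fatty acid esters and sterols after thin-layer chromatography. Dividing band dpm by dpm per nmol of medium acetate, time and cell number gives usable constraints.

These describe retained acetate only, so other precursors and pathway losses need separate terms. The split can also shift with metabolism, so he should remeasure it under the condition he is predicting.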